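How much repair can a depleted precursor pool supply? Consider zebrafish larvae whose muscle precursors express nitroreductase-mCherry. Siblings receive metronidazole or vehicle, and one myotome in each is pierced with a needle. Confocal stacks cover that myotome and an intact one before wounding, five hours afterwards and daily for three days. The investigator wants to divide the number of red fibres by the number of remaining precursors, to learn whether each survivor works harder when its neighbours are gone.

The numerator must contain only fibres that precursors helped to build after the injury, and redness does not establish this. In ablated larvae, existing fibres can turn red within hours of wounding and then fade, probably because they take up mCherry released by dying cells. No fusion, past or present, is needed. Dividing these fibres by a small number of survivors could create the appearance of compensation. Subtracting controls will not help, because the effect requires ablation and injury together.

1. Align the successive stacks of each myotome, confirming that imaging settings were constant, and follow each red fibre through them.
2. Set aside fibres that were red before wounding as previously labelled.
3. Set aside fibres that redden within hours, only at wounds in ablated larvae, and later fade. Record them as probable uptake.
4. Retain fibres that gain lasting label from about one to two days as candidates for repair. Take the exact window from wounded vehicle larvae, since larger wounds heal more slowly.
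5. Where doubt remains, image further larvae about every ten minutes. True fusion shows a mononucleate cell merging with a fibre as its label spreads.
6. Count intact mononucleate precursors before wounding in both groups, omitting fast-moving phagocytes laden with debris. Check against an independent reporter, since cells missed by the transgene survive unlabelled.
7. For each wounded myotome, divide the retained fibres by the starting number of intact red precursors. Report myotomes with no such precursors separately, and state how many fibres and phagocytes were excluded.

Successful ablation should greatly reduce newly labelled fibres at two days, even if a small wound looks healed. Uptake has been inferred from timing and conditions, and the size of the bias is unknown. Calculating the ratio with and without the transient fibres shows how much it matters in a given experiment.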